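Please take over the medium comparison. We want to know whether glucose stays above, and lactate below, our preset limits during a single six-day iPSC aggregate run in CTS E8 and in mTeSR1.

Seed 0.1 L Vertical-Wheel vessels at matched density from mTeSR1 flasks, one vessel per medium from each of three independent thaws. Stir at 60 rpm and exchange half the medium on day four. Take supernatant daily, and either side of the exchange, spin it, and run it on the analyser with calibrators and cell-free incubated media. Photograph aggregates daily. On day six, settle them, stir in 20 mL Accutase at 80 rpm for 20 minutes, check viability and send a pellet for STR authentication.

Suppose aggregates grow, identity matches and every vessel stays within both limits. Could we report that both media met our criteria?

The proposed claim is a narrow one: two metabolites stayed within preset limits during one six-day run in each medium. The relevant risks are those that could hide a breach.

Sampling could miss the worst moment, but glucose should be lowest and lactate highest just before the day-four exchange and at the end of day six. Both points are covered. Cells left in a sample could keep metabolising, but spinning removes them, and any delay would tend to make a pass harder. Evaporation could concentrate glucose, and medium components such as ascorbate could affect an electrochemical sensor. The incubated cell-free media, read alongside calibrators, should expose a meaningful drift or offset.

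Cells moved from mTeSR1 into CTS E8 face an abrupt change, including the loss of albumin, which also cushions them against shear. They might grow more slowly and consume less glucose as a result. That would complicate a claim that one medium is better, or that adapted cultures behave identically over several passages, but neither is proposed. A failed culture could pass simply by consuming nothing, yet growing aggregates and the viability check guard against that. Daily sampling reduces the volume somewhat, but small withdrawals from 100 mL should have little effect.

The harvest is the harshest step. Twenty minutes of stirring in Accutase can cleave surface proteins, damage fragile cells and leave large aggregates partly intact. However, the metabolite samples have already been taken, and no surface marker is being measured. The treatment might lower measured viability, but it cannot alter the earlier concentrations or the STR profile.

None of these concerns is likely to overturn the result, so the comparison should go ahead as planned. If aggregates grow, identity matches and all six vessels stay within both limits, it can be reported with good confidence that both media met the glucose and lactate criteria for a single six-day run under these seeding and feeding conditions.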